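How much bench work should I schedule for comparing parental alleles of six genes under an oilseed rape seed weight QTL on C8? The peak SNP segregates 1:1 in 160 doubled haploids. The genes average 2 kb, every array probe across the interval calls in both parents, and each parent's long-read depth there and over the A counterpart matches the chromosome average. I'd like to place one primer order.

Best answer: Your schedule depends on a marker in a duplicated genome meaning what it seems to mean. Where one parent has lost a segment, a probe can still report two tidy alleles, probably by reading the surviving homoeologue. C-specific primers then amplify only one parent, and the timetable collapses.

That requires missing DNA, which would show as a run of failed probes and depth near zero. Your probes all call, and both copies have normal depth in both parents, so ordinary allele comparison is appropriate.

Place the single order for C-specific primers. Schedule one round of PCR for twelve products, six from each parent, followed by Sanger sequencing with enough internal primers to cover 2 kb, and align each pair.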